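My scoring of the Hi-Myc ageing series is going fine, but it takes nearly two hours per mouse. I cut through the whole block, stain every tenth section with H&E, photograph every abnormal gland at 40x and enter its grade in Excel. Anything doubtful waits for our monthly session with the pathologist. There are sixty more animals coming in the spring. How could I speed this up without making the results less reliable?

I would replace the photography with whole-slide scans and score a fixed sample of each lobe. Most of your time probably goes on recording the same lesions repeatedly, and your statistical power comes mainly from the number of mice.

Embed the lobes in a consistent orientation and take three to five evenly spaced levels, roughly 200 µm apart, from a random start. Keep a few unstained sections at each level for immunostaining. Scan at 20x and review in QuPath, blinded to age and group. Without a scanner, score at the microscope and photograph only doubtful or representative lesions.

For each lobe, record the worst grade, whether invasion is present, and the proportion of glands in each grade, estimated to the nearest 10%. One spreadsheet row per lobe with dropdown lists is enough. If you need finer measurements of burden, count points on a grid overlay.

Before spring, test this on ten to fifteen mice you have already scored, spanning the ages. If your spreadsheet records section numbers, start by simply dropping levels from the data. Then rescore blind and compare, aiming for a weighted kappa of about 0.8 with no consistent downgrading. Small invasive foci are what sparse sampling misses, so if invasion is your main endpoint, keep your present spacing for a quick low-power search and grade only the selected levels. Apply the same sampling to old and new animals, since more sections turn up more cancer.

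Use your next pathologist session to agree written criteria and a page of reference images, especially for florid PIN versus early invasion. After that, send doubtful cases digitally with the adjacent sections already stained, plus a random tenth of the others to catch drift.

It is also worth pricing sectioning and staining at a histology core, as that could remove most of the remaining bench time.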